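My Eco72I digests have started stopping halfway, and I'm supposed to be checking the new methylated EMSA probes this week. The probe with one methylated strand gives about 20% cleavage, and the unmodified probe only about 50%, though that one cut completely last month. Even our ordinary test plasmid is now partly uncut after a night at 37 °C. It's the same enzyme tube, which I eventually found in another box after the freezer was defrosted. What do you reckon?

Your enzyme has probably lost activity, most likely from warming up during the defrost. The plasmid is the giveaway, because a problem with probe methylation or annealing wouldn't affect it. Order or borrow a fresh tube today. PmlI recognises the same site and is also CpG sensitive, though it may treat a singly methylated site differently.

To confirm, digest about 500 ng of test plasmid in 20 µl for an hour at 37 °C with 5 units of old or new enzyme, each in old and fresh buffer, alongside an uncut control. If only the new enzyme works, bin the old tube. If both work only in fresh buffer, the buffer was at fault, so replace it and make sure it is fully thawed and mixed before use. If nothing cuts completely, check the incubator temperature and try repurified DNA with fresh water. I wouldn't compensate by adding more of the old enzyme, since its activity is unknown and glycerol above 5% encourages star activity.

Don't interpret the 20% cleavage yet. With the unmodified probe only half cut, the surviving DNA could be either protected or simply undigested. Expect the figure to rise with good enzyme, because methylation on either strand alone only partly protects against Eco72I. A sound hemimethylated probe can be roughly half cut overnight, depending on dose and sequence, so don't reject it for that. A fully methylated probe should stay almost intact.

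Once the plasmid cuts cleanly, run the unmodified, hemimethylated and, if you have it, fully methylated probes side by side. Start with 1.8 units per pmol of duplex, sampling at 15, 30, 60 and 120 minutes and 16 hours. Compare them at the first point where the unmodified probe is at least 95% cut. Check annealing on a native gel too, as leftover single strands resist digestion and look like protection.

If the methyl groups were put in during synthesis, the supplier's mass spectrometry report is better evidence than this digest anyway. With that and a clean duplex band, you can start the EMSAs while the enzyme ships.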